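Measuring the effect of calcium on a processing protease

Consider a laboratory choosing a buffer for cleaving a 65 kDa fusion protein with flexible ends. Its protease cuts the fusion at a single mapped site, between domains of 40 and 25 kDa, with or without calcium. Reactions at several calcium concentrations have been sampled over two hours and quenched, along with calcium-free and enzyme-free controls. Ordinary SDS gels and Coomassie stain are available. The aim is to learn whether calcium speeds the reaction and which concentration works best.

Use a standard stained gel and measure loss of the full-length band by densitometry. This readout becomes unreliable when a protease takes only a short peptide from a tail, because the shortened protein can merge with the intact band. Such reactions call for a dye at the tip of that tail. Here the only cut produces pieces of 40 and 25 kDa, both far from the starting band, so every cleavage registers without a special label.

1. Load equal amounts of each reaction on a gel that resolves all three species, such as 12% acrylamide. Include size markers and a lane of protease alone to identify its bands.
2. Stain, destain and image without saturation. Use a dilution series of substrate to confirm that intensity is proportional to loading.
3. Subtract local background from each 65 kDa band and divide by the time-zero value for that reaction. This gives the fraction remaining, F(t).
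4. Confirm that both products increase as the substrate decreases. The enzyme-free control should remain steady.
5. Fit F(t) = P + (1 − P)exp(−kt), in which P is the plateau and k is the observed rate constant. If a reaction is too slow to define a plateau, use its early linear rate of loss.
6. Calculate the initial rate as k(1 − P). Comparing k alone can mislead when reactions level off at different heights.
7. Repeat with independent reactions and plot initial rate against calcium concentration. Calcium activates the protease if the rate exceeds the calcium-free rate by more than experimental uncertainty.

Choose the lowest concentration that gives a rate close to the maximum. Record any self-cleavage of the protease separately, and report the salt, pH and temperature, because the result applies to this substrate under those conditions.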